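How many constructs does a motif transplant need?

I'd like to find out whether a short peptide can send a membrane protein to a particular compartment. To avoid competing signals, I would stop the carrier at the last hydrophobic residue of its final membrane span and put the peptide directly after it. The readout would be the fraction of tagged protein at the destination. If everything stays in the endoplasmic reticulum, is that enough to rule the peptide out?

Stopping at the last hydrophobic residue is what catches my eye, because the next residue is often a lysine or arginine and you would be discarding it. In wild-type mouse rods, losing that single residue keeps tailless rhodopsin from reaching the outer segment despite a working motif. Putting it back restores partial delivery, about a third of the protein. Whether other carriers behave this way is unsettled, so count it as a possible confound in yours. Retention of your fusion would not rule the peptide out.

The core set is four constructs: your flush cut with and without the peptide, and a version keeping the native basic residue with and without the peptide. Tag them at the opposite end.

A fifth, alanine plus peptide, guides the follow-up. If only the basic residue supports delivery, keep it. If alanine works too, tune the spacing, and if neither works, restore a longer piece of tail.

Clone all five together, and judge the peptide on the pair that keeps the basic residue.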